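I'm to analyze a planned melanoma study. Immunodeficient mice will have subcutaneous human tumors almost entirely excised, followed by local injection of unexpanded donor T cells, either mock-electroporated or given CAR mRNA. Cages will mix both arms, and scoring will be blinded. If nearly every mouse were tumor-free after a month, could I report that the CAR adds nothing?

Both groups receive something potentially potent. When the shared part of a procedure drives a score to its limit, the added part becomes invisible. I recall that optogenetic light alone can erase control mice's preference for a new maze arm, possibly by distraction, leaving no deficit to detect.

Here the T cells themselves could make a working CAR seem redundant. With similarly resected glioblastoma xenografts, unexpanded mock cells can clear roughly 80–100%, for unresolved reasons. For melanoma, that is only a suspicion.

I'll request a pilot with saline, mock and CAR arms, which should show whether and when mock cells cause regression. If the timing carries over, tumor burden during days 2–8, imaged every other day against a postoperative baseline, will be primary. I'll also suggest trying five-day-expanded cells to lower background remission.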